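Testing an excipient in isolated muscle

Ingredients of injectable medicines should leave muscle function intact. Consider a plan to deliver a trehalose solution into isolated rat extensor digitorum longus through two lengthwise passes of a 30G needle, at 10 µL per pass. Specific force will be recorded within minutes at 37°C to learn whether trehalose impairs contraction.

The needle procedure itself removes about 30% of maximal specific force, even when performed dry. An uninjected reference would therefore make a harmless excipient appear toxic. If intact muscles give 230 kPa, plan for about 160 kPa after vehicle injection.

Prepare time-matched untreated, needle-only, vehicle and trehalose groups, with consistent passes and handling, and test them at 100–200 Hz. Comparing each group with the one before it gives the effects of the procedure, the fluid and trehalose in turn. Conclude that trehalose impairs contraction only if it lowers force below the injected vehicle.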